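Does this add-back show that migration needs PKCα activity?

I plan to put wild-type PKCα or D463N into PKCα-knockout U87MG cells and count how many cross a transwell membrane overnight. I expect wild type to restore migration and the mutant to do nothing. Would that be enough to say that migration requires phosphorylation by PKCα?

Add D463H, and compare both mutants with wild type and empty vector at matched, near-endogenous protein levels. That matters more than anything else here.

Both substitutions abolish activity and largely spare priming phosphorylation. Yet when overexpressed in U87MG, D463H follows wild type after activation, while D463N responds more slowly and stays detergent-soluble. The likely reason is that D463N binds too little ATP to hold a partner-binding shape, though the side chain could act directly. It could therefore fail your assay even if migration needs no catalysis. Labs have had differing results, so check the pair in your cells.

1. Blot the four lines beside parental cells and adjust expression. Too little D463N protein could itself explain a failure.
2. Treat with 500 nM PMA for 0, 4 and 24 hours. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100 to see which mutant tracks wild type. D463H is the best bet.
3. Run the transwells on all four lines together.
4. If either mutant restores migration, catalysis is dispensable in that setting. Look for migration exceeding wild type, however, because a gain of function could bypass a normal requirement. D463H causes tumors in knock-in mice, so it is not neutral.
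5. If only wild type rescues, measure ATP binding. For microscale thermophoresis, use 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold serial dilutions of ATP. Estimate occupancy as [ATP]/([ATP] + Kd), which neglects ADP competition. Then try acute inhibition, remembering that ATP-competitive inhibitors can also change conformation.

Make the D463H line before you start, and give most weight to whichever mutant is regulated like wild type.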